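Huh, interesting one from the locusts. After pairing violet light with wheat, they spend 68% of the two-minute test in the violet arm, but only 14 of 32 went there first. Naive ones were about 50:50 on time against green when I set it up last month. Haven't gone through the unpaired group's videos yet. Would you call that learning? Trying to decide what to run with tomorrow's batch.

Probably, but I wouldn't call it learning until you've scored the unpaired videos. Last month's naive animals don't control for batch, hunger or exposure to violet and wheat. The 14 of 32 doesn't contradict the time result, since locusts could learn to linger where they expect food without heading there first. Its baseline also needn't be 50%. If violet naturally holds locusts longer, lights matched on time could send most to green first. That is only a possibility in locusts, so judge the 14 against the unpaired group's first choices.

Score those videos today, blind if possible, and compare groups using one violet time proportion per animal. If unpaired animals sit near 50% and clearly below the paired ones, that supports associative learning. If they are also near 68%, suspect exposure or a shifted baseline. Recheck the lamp outputs and whether last month's test also lasted two minutes, since a time match may not hold at other lengths. Check too that a few motionless animals aren't driving the mean.

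Tomorrow I'd run violet paired, green paired and unpaired groups, interleaved, with equal food deprivation and sides balanced. If numbers are tight or the videos aren't scored in time, prioritise the two paired groups, because opposite shifts would be your strongest evidence. Keep the two-minute test, with no wheat and a cleaned arena, and fix time in arm as the primary measure beforehand.

Record entries and visit lengths as well, to separate staying from approaching. If they bolt on release, hold them behind a clear gate for a minute with both lights visible, since those first choices may just be escapes.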